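Blood cell lysate is used to make proteins for degradation tests in frog egg extract. I've been reading that its own enzymes can also attach phosphates, hastening the protein towards a protected form, so that too little seems degradable. Evidently a preparation can bring along chemistry that nobody ordered.

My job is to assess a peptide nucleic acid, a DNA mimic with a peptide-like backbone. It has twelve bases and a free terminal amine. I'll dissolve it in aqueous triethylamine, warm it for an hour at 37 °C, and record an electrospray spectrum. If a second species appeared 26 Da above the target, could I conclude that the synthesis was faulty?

My dissolving step, like that lysate, gets at the molecule before I measure it. If it altered the terminal amine, purity would read low and I'd blame the synthesis unfairly.

With ordinary peptides, acetaldehyde in triethylamine, even freshly distilled, can add 26.016 Da at the N-terminus. For this mimic I can only suspect the same. Unlike the lysate's phosphates, which are stripped afterwards, this addition is best prevented. I'll give the base 8 mol% n-propylamine and 20 minutes at room temperature before adding sample, then compare that with untreated base and with no base. A reagent adduct should appear only with untreated base. Until I've seen all three, I can't fault the synthesis.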